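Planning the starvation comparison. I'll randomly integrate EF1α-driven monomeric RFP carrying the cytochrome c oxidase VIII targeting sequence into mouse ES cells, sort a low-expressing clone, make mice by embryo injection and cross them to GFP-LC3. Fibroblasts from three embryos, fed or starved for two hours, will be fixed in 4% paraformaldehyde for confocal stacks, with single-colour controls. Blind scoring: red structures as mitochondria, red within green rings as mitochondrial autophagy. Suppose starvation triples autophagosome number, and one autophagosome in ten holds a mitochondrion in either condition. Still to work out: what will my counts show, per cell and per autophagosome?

RFP survives in lysosomes, so some red dots could be digested remnants. That should barely affect these counts, because I require a surrounding green ring, which is largely lost after lysosomal fusion.

If a fed cell has N autophagosomes, 0.1N hold a mitochondrion. A starved cell has 3N, of which 0.3N do. For example, ten autophagosomes with one capture become thirty with three.

Per cell, starvation will give three times as many mitochondria-containing autophagosomes. Per autophagosome, the share will stay at 10%. Mitochondrial capture rises in step with general autophagy, with no sign that starvation makes it more selective.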